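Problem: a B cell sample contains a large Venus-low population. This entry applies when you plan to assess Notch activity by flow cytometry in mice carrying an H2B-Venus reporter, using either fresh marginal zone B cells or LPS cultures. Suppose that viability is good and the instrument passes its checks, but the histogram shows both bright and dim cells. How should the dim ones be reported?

The usual approach is to label everything below a threshold Notch-negative, which overlooks target expression in dim cells. About half of marginal zone B cells in these mice are dim despite high Hes1. Allowing for dilution is insufficient too, since more differentiated cells in LPS culture are more often dim at equal division number.

For cultures, include a division dye and CD138, and compare Venus only between cells matched for both. For either sample type, stain intracellular Hes1 in the bright and dim fractions. Report Hes1-high dim cells as "Venus-low, target-expressing" and leave them out of the unsignaled count.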